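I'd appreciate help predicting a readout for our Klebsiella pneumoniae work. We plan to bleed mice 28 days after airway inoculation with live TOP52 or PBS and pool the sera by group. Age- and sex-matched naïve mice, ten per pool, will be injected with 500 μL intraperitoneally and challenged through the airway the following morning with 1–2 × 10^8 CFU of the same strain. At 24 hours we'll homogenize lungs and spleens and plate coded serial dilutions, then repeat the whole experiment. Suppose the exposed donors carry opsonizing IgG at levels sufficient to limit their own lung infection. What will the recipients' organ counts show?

Let's ride along with an IgG molecule. We leave the donor, sit through clotting and pooling, and perhaps get frozen, none of which troubles us much. Once in the recipient's peritoneum, we drain through lymphatics and reach the blood within hours. Our half-life is several days, so by morning we are intact and spreading into tissues. Any donor complement that decayed along the way is replaced by the recipient's own.

Are there enough of us? We arrived in 0.5 mL, joining roughly 1 mL of plasma and a comparable extravascular pool, so our concentration is roughly a fifth to a third of the donor's. To lose all effect, the donors would have to be only just above the protective threshold. That is possible, but this is a generous transfer, and opsonization usually declines gradually with dilution. A titre on recipient serum at challenge would confirm delivery.

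Now the bacteria land, and most of us are on the wrong side of the alveolar wall. They get a short head start, but an inoculum this large inflames the lung within hours, and we leak in alongside complement and neutrophils. We recognize the same strain that raised us, coat it and speed its uptake for most of the 24 hours. Bacteria that escape into blood meet us immediately and are cleared more efficiently. The delay and heavy inoculum should limit the lung benefit without erasing it.

Back at the plates, we should therefore see fewer CFU in immune-serum recipients than in PBS-donor serum recipients, in the lungs and probably more clearly in the spleens, where some counts may fall below detection. We expect partial lung control, with plenty of bacteria remaining and less protection than the donors have, since the recipients get diluted antibody and no memory cells. The transfer is a reasonable test as planned.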